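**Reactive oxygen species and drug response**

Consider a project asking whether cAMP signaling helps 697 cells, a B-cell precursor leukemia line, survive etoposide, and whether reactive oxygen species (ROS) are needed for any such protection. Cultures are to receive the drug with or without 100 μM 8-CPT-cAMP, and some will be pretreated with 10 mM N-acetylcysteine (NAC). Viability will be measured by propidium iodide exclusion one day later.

A scavenger experiment can be interpreted only if the scavenger and agonist are harmless together. This design fails that requirement. NAC combined with 8-CPT-cAMP causes extensive apoptosis in 697 cells even when their DNA is undamaged. In an etoposide-treated culture, that death resembles a loss of protection whether or not ROS is involved. A control containing only NAC cannot expose the error.

The first step is therefore to replace NAC. Ascorbate at 100 μM eliminates the extra killing in the related REH line and is the natural candidate for 697.

Next, test the new pair without etoposide. Treat cells with vehicle, agonist, ascorbate or both, at working concentrations and matched pH, and measure propidium iodide uptake after 24 hours. Accept the pair if the doubly treated culture shows no extra death. If it shows more, change one component and test again.

For the main experiment, give ascorbate first, then the agonist, then etoposide. Each of the four conditions needs a partner culture that lacks only etoposide.

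In parallel samples, measure ROS with CellROX Green before substantial death begins, using a 30-minute exposure to 25–50 μM hydrogen peroxide as the positive control. Ascorbate's ability to lower peroxide-induced ROS does not establish that it lowers ROS under this treatment. If the signal does not fall, another compatible scavenger is needed.

Finally, calculate two quantities:

Drug-specific killing = 1 − (viability with etoposide / matched viability without etoposide)

Protection = 1 − (killing with agonist / killing without agonist)

Work out protection separately in the presence and absence of the scavenger. Where the agonist protects just as well despite lower ROS, conclude that the evidence is against ROS dependence. Where the scavenger reduces both ROS and protection, dependence is supported, and the next experiment is to confirm it with a second compatible scavenger.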